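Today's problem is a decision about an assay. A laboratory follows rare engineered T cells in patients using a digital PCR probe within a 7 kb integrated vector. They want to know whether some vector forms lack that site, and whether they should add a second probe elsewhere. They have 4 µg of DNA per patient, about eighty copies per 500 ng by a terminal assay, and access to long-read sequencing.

The customary plan starts by predicting that deleted copies will overwhelm a shared PCR, and so divides the sample by size. But that prediction compounds guessed efficiencies and ignores the cycling schedule. Acting on it risks losing the rare forms that should decide where the probe goes.

Four short rounds with purification between them can preserve products from about 0.7 to 10 kb. Replenished reagents and fewer primer artifacts are the likely reasons, although nobody should call that settled.

Begin with six separate 50 µl reactions, each containing 500 ng. Run six cycles with outer primers and LongAmp Taq, followed by a 1.0× bead cleanup. Next, use two cycles with nested primers to put unique molecular identifiers and universal tails on both ends. Purify with 0.9× beads in a buffer that favors fragments over 1.5–2 kb.

Now comes the part to underline. All of that product gets ten cycles with universal primers, with ten-minute extensions at 65°C. Purify with 1.0× beads, recover 30 µl, and pass 10 µl to fresh mix. Do four rounds altogether, then look for bands across the range.

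For library input, femtomoles are about 1,515 times nanograms divided by mean length in base pairs. Sequence, keeping your shortest target within the filters. Sort reads by identifier pair, reject chimeric pairings, and build each consensus from about fifteen reads. Collapse sequences of similar size above 99.5% identity, because one template acquires several tags. Check lengths against a small limiting-dilution set, fractionating only if long forms have vanished.

Finally, align the forms and see which lack the probe site. If some do, place another probe in a region they retain. Remember that you recover only a little over a tenth of the copies, and none that lack your primer sites. You can demonstrate a blind spot this way, but you cannot rule one out.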